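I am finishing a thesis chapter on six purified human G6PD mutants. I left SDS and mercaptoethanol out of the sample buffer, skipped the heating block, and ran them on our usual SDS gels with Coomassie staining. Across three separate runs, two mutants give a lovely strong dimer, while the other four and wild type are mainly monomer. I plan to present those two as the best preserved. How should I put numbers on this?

Those two may be your most damaged proteins. Active G6PD normally ends up around 70% monomer on such gels. When structural NADP+ binding fails, the enzyme can persist as a dimer that runs slightly higher and does little or no catalysis.

Reopen your scans and enlarge the area near 116 kDa. Give the upper, middle and lower dimer bands a box each, and put a fourth around the monomer. Subtract background and express each as a fraction of those four combined. Compare the fractions with your own Coomassie wild type across the three runs, using one-way ANOVA with Dunnett's test.

If the two mutants have gained upper dimer at the expense of monomer, describe them as probably defective. Keep the other four tied until you have specific activity and thermostability, because an ordinary lane can hide a milder fault.

This pattern has not held in every lab, so test it before writing. The shift should vanish in fully denatured samples, activity should be low, and size-exclusion chromatography should show a loss of tetramer.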